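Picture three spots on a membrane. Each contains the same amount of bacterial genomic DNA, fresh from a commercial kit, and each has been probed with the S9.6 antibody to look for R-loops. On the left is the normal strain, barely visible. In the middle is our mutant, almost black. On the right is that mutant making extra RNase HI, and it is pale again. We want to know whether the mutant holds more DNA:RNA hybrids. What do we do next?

Digest every sample with RNase III. That enzyme cuts double-stranded RNA, which S9.6 also binds and which the kit's RNase A can miss.

You may object that the right-hand spot already proves our case. But the unwanted RNA can follow the genetics, piling up in the mutant and dwindling when the cell makes more RNase HI. You could get this entire picture from RNA.

So take two tubes per strain, with about 300 nanograms of DNA and 2 units of RNase III in each, in that enzyme's buffer. Put RNase H into the second tube as well. Allow three hours at 37 degrees, clean up with phenol/chloroform and ethanol, and blot half of each together.

Now subtract the second spot from the first, strain by strain. What RNase H took away is your rough measure of the hybrids that survived extraction. The second spot should all but vanish, and if it lingers, you digest more thoroughly. Should our original pattern reappear in those differences, the rescue finally supports the claim.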